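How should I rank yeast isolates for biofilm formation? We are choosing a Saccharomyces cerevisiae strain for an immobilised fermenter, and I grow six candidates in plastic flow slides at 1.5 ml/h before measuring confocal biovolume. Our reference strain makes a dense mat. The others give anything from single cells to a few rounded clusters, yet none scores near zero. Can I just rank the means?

Rinse all the slides at one higher flow rate first, and rank what stays attached and alive. Yeast cells and flocs sink readily, and a slow feed may leave them on the plastic. An isolate that cannot adhere can then earn a respectable biovolume, which averaging will not correct.

Find the setting with spare slides of your reference strain. Increase the flow by steps until drifting stops and biovolume stabilises while the mat holds together. Apply exactly that flow and duration to each candidate, using complete medium at culture temperature, and record both.

Photograph the same positions in transmitted light before and after. There is no established figure for how much will leave, so these pairs are your check. Return to 1.5 ml/h, stain with SYTO 9 and propidium iodide, and measure the remaining biovolume and its membrane-damaged share. Also confirm that low scorers grow in this medium in a flask.

Describe departing clusters as loosely associated cells. Keep the first images, though, as a rinse can remove fragile mats too.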